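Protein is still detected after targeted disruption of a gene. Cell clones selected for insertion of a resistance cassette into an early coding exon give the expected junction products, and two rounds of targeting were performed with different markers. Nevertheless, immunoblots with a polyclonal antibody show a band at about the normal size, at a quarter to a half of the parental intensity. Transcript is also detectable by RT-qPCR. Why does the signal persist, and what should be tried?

Most likely an intact copy of the gene remains. Junction PCR shows that targeting occurred, but not that every allele was hit. Many cell lines carry three or more copies, the second construct may have retargeted the first allele, or the clone may be mixed. Targeting can also duplicate the region, leaving a normal copy beside the disrupted one despite correct junctions. Run a PCR across the insertion site, sequence any wild-type-sized product, and measure copy number by ddPCR or qPCR. More normal plus disrupted copies than the parent had would suggest such a gain. If wild-type sequence persists, subclone under both drugs, then remove any remaining copy with Cas9.

If no intact allele remains, suspect splicing around the cassette or a downstream start, either of which can give a nearly full-sized, possibly functional protein. Sequence RT-PCR products spanning the targeted exon. The remedy is to delete an essential domain or most of the coding region with two guides. Your RT-qPCR signal alone says little, because disrupted alleles are often still transcribed.

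The third possibility is that the polyclonal also recognizes a paralog or unrelated protein of similar size. Try an antibody to another epitope, or treat the clones with siRNA against the target. A band that falls with knockdown is real, whereas one that persists despite good transcript depletion is probably cross-reactivity.

If every new clone retains a working copy, the gene may be essential, and a degron or conditional allele is the better route.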